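What happens when an experiment alters its own standard of comparison?

Cells display protein fragments on carriers called MHC class I. Rapidly destroying an abundant protein can increase both the display of its fragment and the surface total of that carrier, probably because fragment supply limits carrier numbers. Expressing the fragment per carrier then conceals part of the increase.

In a yeast repair assay, colonies from a cut vector are counted against those from a circular control. A control containing telomere repeats can yield few or none in cells lacking nuclear Pif1 helicase, probably because it is poorly maintained, and this exaggerates repair. A rising standard hides an effect, and a falling one invents it.

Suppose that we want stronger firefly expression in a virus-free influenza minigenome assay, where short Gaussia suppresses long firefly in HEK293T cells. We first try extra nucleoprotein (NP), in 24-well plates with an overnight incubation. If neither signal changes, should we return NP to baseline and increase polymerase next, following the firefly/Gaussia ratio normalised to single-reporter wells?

Those single-reporter wells are our standard, and extra polymerase acts on them. As with the yeast control, a fall in firefly alone would flatter the result. Unlike that control, they cannot be swapped out, because measuring competition requires them, so they must be read separately.

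Polymerase alone can reduce expression, especially of firefly, while the ratio suggests relief. NP that suffices at baseline probably becomes inadequate, though the mechanism is unconfirmed. Its failure to help alone is no reason to omit it, since rescue has been seen only when both rise.

1. Increase NP and all three polymerase plasmids by the same factor.
2. Include baseline and each separate increase, with total DNA matched.
3. Compare all four readings, alone and together, with their baselines.
4. Adopt a mix only if raw firefly rises in the presence of Gaussia.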